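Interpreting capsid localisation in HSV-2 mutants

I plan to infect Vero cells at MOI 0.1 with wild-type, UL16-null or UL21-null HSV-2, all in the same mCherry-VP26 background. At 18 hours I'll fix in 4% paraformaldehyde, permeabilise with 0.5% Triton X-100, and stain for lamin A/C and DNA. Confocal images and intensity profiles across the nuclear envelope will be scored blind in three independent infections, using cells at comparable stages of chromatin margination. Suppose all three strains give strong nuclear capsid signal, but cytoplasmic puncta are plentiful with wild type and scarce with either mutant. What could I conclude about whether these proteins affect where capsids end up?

A misleading result would most plausibly begin with the low multiplicity. By 18 hours, wild-type virus can have spread to neighbouring cells, while the mutants spread poorly. Some wild-type cytoplasmic puncta could therefore be incoming particles, which mCherry-VP26 cannot distinguish from newly exported capsids. To explain the whole contrast, however, incoming particles would have to make up most puncta in cells that already have strong nuclear signal and marginated chromatin. Such late wild-type cells normally export many capsids of their own, so this is unlikely. Matching the stage of infection also makes a general delay in the mutants a weak explanation.

The other step that the controls cannot see lies between making VP26 and making an export-ready capsid. Nuclear fluorescence can come from unassembled protein, empty capsids or DNA-filled capsids, so a packaging defect could resemble a defect in crossing the envelope. Rapid loss of capsids after export could also lower the cytoplasmic count. These are real alternatives for the mechanism, but each still changes where capsids accumulate. The shared tag and plentiful wild-type puncta show that cytoplasmic capsids survive this preparation and can be detected.

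The supported conclusion is that UL16 and UL21 are each needed for normal accumulation of HSV-2 capsids in the cytoplasm of Vero cells at 18 hours, with reduced nuclear egress the likeliest explanation. The lamin profiles can show whether the mutant signal remains in the nuclear interior or gathers at the rim. The images do not establish an absolute block or a direct role at the envelope, and electron microscopy of capsid types and positions would be the next step if the affected stage needs to be identified.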